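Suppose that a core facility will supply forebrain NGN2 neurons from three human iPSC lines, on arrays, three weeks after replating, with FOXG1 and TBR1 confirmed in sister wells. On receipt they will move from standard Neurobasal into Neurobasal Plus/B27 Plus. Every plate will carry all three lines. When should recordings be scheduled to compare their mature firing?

Plate effects might seem the chief threat, but each plate holds every line, so they can be separated from line effects. More interesting is the change of medium after a fate has been assigned. A supplement can redirect cells, provided that it reaches them while they still respond to regional cues. Freshly replated NGN2 neurons put into Plus turn posterior, possibly through retinoids, and keep firing. Hence forebrain cultures are patterned for four to six days before doxycycline, then spend their first week after replating in Neurobasal with retinoid-free B27.

Here, however, there is no early exposure. A switch at one week already alters gene expression little, and these neurons will be two weeks older than that, with their identity confirmed.

Move them into Plus on arrival and change half every four to five days. Record weekly through at least week seven after replating, since firing without astrocytes may not peak until about day 40.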